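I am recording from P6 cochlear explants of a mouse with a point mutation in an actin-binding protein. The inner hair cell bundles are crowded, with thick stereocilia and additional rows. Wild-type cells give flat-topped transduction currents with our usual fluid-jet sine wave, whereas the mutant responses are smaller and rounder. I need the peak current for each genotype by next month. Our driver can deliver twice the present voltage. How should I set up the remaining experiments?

Leave that spare voltage unused. A crowded bundle can split before a sine wave opens all its channels, and you would then mistake damage for a small maximum. A steady push toward the tallest row can recruit more current while sparing the bundle.

Increase the sine wave only until the response levels off, staying below drives that part the rows in trial cells. Then deliver a burst, an excitatory step and an identical burst. Reasonable first guesses are five cycles at 50 Hz and a 100 ms step at a quarter of the peak drive. Decide in trial cells whether burst two should follow the step or ride on it, and treat both genotypes alike. Raise only the step until the second response grows no further, watching that the bundle stays whole.

Divide the second mean peak-to-peak current by the first. A ratio above one suggests current that the sine wave missed. Support for this method is limited, so confirm that the gain disappears without the step. Report both currents and their ratio, exclude sweeps after damage, and use the largest reproducible response, calling it a lower bound if it remains rounded.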